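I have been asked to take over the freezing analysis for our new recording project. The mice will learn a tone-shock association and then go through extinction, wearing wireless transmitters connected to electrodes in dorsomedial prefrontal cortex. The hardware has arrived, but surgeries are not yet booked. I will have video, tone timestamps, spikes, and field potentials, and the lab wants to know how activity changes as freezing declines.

Normally I would threshold video motion and match it to hand scores, but that assumes a person can recognize freezing in these animals. A transmitter can leave even an adult male motionless, nose down or head askew, with the device braced on the floor or wall. Replaying the clip will not tell me whether he is afraid or resting. Keeping such bouts could hide extinction, while cutting them throws away true freezing.

So my priority is a pilot before we book the cohort. Support for this concern is only qualitative, and I cannot assume habituation solves it.

I will weigh transmitter, battery, connector, and cement together, and keep the build light, low, and centered. A counterbalanced cable with a commutator is an option if bout timing proves essential. Then I will film habituated, unconditioned animals for the whole session length, device on and device off, comparing locomotion, immobility, and bracing. That needs a side view.

Bracing, or immobility beyond the day-to-day spread, means reducing or supporting the weight and trying again. Only with normal posture will I set a threshold. After conditioning, I should see little baseline immobility and an increase with the tone. I will list doubtful time separately and run the analysis with it counted each way.

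If much remains doubtful, freezing must come from another cohort, trained identically without devices. My recordings would then support tone-versus-baseline comparisons, with no alignment to individual bouts.

Our electrode site also lets me examine 4 Hz episodes. I would filter at 2–6 Hz with zero phase shift and flag wherever the Hilbert amplitude envelope exceeds its median plus one median absolute deviation, both taken from the baseline before the first tone. I would require a clear spectral peak and a rise in the ratio of 2–6 Hz to 1–100 Hz power during conditioned tones. This marks a neural state, unvalidated as freezing. Claiming from it that prefrontal cortex encodes freezing would be circular.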